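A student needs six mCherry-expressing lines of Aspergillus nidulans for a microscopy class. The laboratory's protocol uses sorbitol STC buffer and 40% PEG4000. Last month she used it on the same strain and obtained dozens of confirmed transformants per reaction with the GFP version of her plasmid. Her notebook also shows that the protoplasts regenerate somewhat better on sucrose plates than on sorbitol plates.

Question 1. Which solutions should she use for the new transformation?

She should use the usual sorbitol STC and 40% PEG4000. The sugar in these solutions becomes a concern when a fungus has no working protocol and the recipe is borrowed from another species or chosen from regeneration counts. In Ilyonectria, for example, sorbitol can nearly fail where mannitol succeeds, and a new isolate calls for crossing mannitol, sorbitol and sucrose with 20%, 40% and 60% PEG. Her strain, however, gave dozens of confirmed transformants under these very conditions last month. That is direct evidence that the combination works, and swapping the reporter gives no reason to doubt it.

Question 2. What steps should she follow?

She should grow and digest the fungus as before, wash the protoplasts, and resuspend them in sorbitol STC at her normal density. She then adds the usual amount of mCherry plasmid, incubates, mixes in the PEG solution slowly, and incubates again for the established time. A tube without DNA checks the selection, while a tube with the GFP plasmid checks that day's protoplasts. After recovery, she plates on the standard selective medium and picks more than six colonies to allow for unstable lines. Finally, she subcultures them to establish stability and confirms them by PCR and red fluorescence, with the untransformed parent as the comparison.

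Question 3. Does the better growth on sucrose plates call for any change?

It does not. Regeneration measures how well protoplasts rebuild their walls and form colonies, which does not establish how well they transform in a buffer made with that sugar. If she ever needed a higher yield, she could compare plating media separately, calculating percent regeneration as 100 × (colonies with osmoticum − colonies without) / protoplasts plated, and then see whether the best medium also recovered more transformants. For six lines, her present yield is ample.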